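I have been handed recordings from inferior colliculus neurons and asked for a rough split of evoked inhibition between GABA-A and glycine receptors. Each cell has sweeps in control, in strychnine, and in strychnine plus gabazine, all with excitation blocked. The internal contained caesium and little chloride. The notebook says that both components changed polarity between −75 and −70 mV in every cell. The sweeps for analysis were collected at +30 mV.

An IPSC's size reflects both conductance and distance from reversal. GABA-A and glycine responses can reverse 10–15 mV apart, and up to some 30 mV below calculated ECl, so a nearby holding potential can conceal one. In that case I would need each cell's two current-voltage curves and their slopes. The evidence for such gaps is uneven, which makes the notebook's measurements my check.

Here the sweeps were taken at +30 mV, giving both components 100–105 mV of driving force. The current ratio can differ from the conductance ratio by only about 5% on that account. That is fine for a rough split, so I will use ordinary subtraction.

I will confirm stable, well-compensated access and complete block with both drugs, subtract baselines, and average over one fixed window. The current in strychnine divided by the control current gives each cell's GABA share, and the rest is glycine. I will report those shares with the voltage, stimulus and window, noting that they describe inhibition as seen from the soma.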